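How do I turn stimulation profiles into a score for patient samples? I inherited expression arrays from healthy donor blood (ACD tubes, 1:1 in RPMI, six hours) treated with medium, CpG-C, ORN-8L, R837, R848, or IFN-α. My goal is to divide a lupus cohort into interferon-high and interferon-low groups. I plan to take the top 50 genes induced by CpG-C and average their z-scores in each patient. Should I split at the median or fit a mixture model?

Check the gene list before choosing a cutoff, because it may rank your patients by inflammation. CpG-C owes its interferon reputation to isolated cells such as PBMCs. Under your conditions, the oligonucleotides CpG-C and ORN-8L are likely to drive IL-1/NF-κB genes with little or no interferon signature. That isn't settled, and other groups get mixed results, so test it in your arrays.

For every donor and treatment, compute fold changes over medium. Find the percentage of IFIT1, ISG15, MX1, and RSAD2 up twofold or more, then repeat for IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA.

The small molecules R837 and R848 should score on interferon, showing that the blood could produce it. Your IFN-α arm confirms responsiveness. If those work and CpG-C scores only on inflammation, build the signature from genes shared by IFN-α and R837. An unfiltered R848 list would bring inflammatory genes along. Then inspect the patient distribution to choose your cutoff.

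Don't relabel the CpG-C list "TLR9 activity" either, without excluding endotoxin and establishing receptor dependence.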